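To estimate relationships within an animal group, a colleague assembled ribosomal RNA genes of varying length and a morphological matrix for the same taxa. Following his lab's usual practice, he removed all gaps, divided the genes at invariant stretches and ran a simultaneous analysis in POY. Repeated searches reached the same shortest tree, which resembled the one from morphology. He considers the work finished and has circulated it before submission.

Repeatedly finding one tree suggests the search was adequate, but it does not show that the sequences independently support that tree. Each candidate tree receives its own alignment. With whole fragments free to move, a morphologically favored tree can acquire an alignment that masks molecular conflict, even without unequal weighting. Similar lengths can also draw unrelated taxa together.

The essential revision is to withdraw that freedom wherever secondary structure establishes homology. He should align to structural templates within and then across subgroups, folding unclear stretches in Mfold or RNAalifold and confirming stems through changes that maintain pairing. Regions reliable in all taxa should retain their gaps and be read as prealigned, under equal costs with gaps as a fifth state.

Each remaining region, whether a variable loop, a stem of changing length or a slipped pairing, becomes one unaligned fragment. Variable stem tips join their terminal loops. Alternative structures and insertions in different helices must be separated so that unrelated bases cannot be matched. A helix's presence or absence counts as one character, and bases in novel helices without counterparts are excluded.

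He can then search everything with morphology weighted one. Any alternative sequence costs should affect ambiguous regions alone, with morphology reweighted by the ratio of molecular tree length under those costs to that under equal costs. The preferred scheme minimizes (combined length − total of separate partition lengths) / combined length. Bremer support should be reported, because resampling fragments differs from resampling sites, although neither measures alignment uncertainty.

I would also request fixed-site, molecular and morphological trees, plus constrained and unconstrained combined runs, ideally with a second matrix. Strong molecular clades that disappear alongside changing implied alignments deserve suspicion, however short the unconstrained tree is. The revision is only lightly tested and does not guarantee accuracy. Misjudged structures become permanent, and morphology retains some influence over the unaligned regions.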